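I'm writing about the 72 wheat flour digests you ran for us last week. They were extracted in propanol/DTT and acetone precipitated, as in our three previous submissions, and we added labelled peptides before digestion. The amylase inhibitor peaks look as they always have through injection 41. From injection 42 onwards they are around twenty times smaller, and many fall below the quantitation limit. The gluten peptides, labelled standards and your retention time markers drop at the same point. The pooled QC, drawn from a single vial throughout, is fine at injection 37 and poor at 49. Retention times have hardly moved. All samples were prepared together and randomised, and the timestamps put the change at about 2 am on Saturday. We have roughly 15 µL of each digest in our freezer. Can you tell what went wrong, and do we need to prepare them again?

This looks like a sudden loss of sensitivity on our LC-MS system, and you shouldn't need to prepare the samples again. The same QC vial went from good to poor, and our retention markers fell along with your peptides, which clears your extraction and digestion. Please keep the remaining digests frozen for now.

We need to check the instrument to identify the fault, but these are the candidates, likeliest first:

1. The spray may have deteriorated because the emitter became fouled or partly blocked. That reduces every signal while leaving retention intact. We'd expect a change in spray current or background ions at injection 42, and would replace the emitter.

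2. The autosampler may have started delivering too little, through a partly blocked needle, air in the syringe or a leaking valve. Background ions would then look normal despite the small peaks. Purging, followed by checking the needle and seals, is the remedy.

3. The inlet or ion optics may have become contaminated, although this is usually more gradual. Low signal despite a stable spray would call for cleaning and recalibration, then an engineer if it persists.

We'll first compare the background and logs for injections 41 and 42, then test a fresh standard by infusion and injection. Poor infusion signal points to the source or spectrometer, whereas normal infusion with a poor injection points to sample delivery, provided both use the same emitter.

Once the standard and your pooled QC are back to their earlier response, we should rerun everything from injection 42 onwards, plus about five earlier samples to confirm that the two sessions agree. We'll check whether the original vials have enough usable material. Otherwise, your 15 µL should cover it, and we'll confirm the volume before you thaw anything.

The results through injection 41 should stand, provided the labelled standard areas hold in 38 to 41. I wouldn't use the later ones, since internal standards correct for signal loss but cannot rescue peaks below the quantitation limit.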